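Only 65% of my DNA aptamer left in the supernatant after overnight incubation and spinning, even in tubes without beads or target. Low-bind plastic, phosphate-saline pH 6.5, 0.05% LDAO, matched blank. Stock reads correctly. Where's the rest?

Most likely it is in a tiny pellet or a film on the tube wall, complexed with LDAO. The detergent becomes partly protonated and cationic as pH falls, and binding to DNA favors that form, so it can pull DNA out of solution even at pH 7 in saline, with no visible precipitate. At 0.05%, about 2 mM, you are also around or above its critical micelle concentration. This may not hold for every oligo and buffer, so check yours.

To find it, remove the supernatant from an affected tube, rinse the bottom and walls with warm Tris buffer at pH 8 to 8.5, and read the rinse against its own blank. Then compare your current buffer, the same without LDAO, and LDAO buffer at pH 7.5 to 8. Read each immediately and after overnight incubation, before and after spinning, including 320 nm for scatter.

Loss on spinning only with LDAO confirms it. Remove or reduce the LDAO, or switch to a nonionic detergent such as 0.02 to 0.03% DDM, if your target tolerates it. Working at pH 7.5 or above is an option if that tube recovers fully. Recheck aptamer binding after any change.

Gradual loss without LDAO suggests wall adsorption, so try a larger volume or 0.01% Tween 20. An immediate shortfall everywhere suggests dilution error or lower absorbance from folding in salt, so use a reference freshly diluted in that buffer without LDAO. Nuclease digestion would not lower A260. Hold off calculating binding from depletion until this control recovers properly.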